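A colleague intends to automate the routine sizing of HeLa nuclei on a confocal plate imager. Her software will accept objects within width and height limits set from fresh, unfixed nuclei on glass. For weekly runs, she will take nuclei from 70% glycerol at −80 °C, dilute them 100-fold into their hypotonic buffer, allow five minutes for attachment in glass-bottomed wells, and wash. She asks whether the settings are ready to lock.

HeLa nuclei coming out of this storage remain smaller just after dilution, by about a quarter in width and a third in height. Limits drawn around fresh nuclei could reject ordinary stored ones and retain only the largest, biasing her reported sizes.

She should set the limits from stored nuclei, measured with the size filter off and with the buffer and timing of the weekly runs. To see whether waiting helps, she can split one isolation into fresh, glycerol-only and glycerol-frozen samples. About 20 brightfield widths from each, in a common buffer at five minutes and at one to two hours, will show whether the gap closes. Heights can come from her confocal stacks.

Is matching the handling certain to give dependable settings? No. It removes the mismatch in storage history, but she still needs to see independent preparations agree, and it won't bring back fresh dimensions.

She should hold off locking the settings until limits derived from one stored preparation also fit the next.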